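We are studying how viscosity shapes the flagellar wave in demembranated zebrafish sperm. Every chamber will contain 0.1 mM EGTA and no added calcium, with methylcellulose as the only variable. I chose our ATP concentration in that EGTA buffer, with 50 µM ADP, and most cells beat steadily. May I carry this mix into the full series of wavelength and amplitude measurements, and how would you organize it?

Higher ATP makes demembranated zebrafish sperm beat faster but reactivates fewer of them, most severely in high calcium. A mix chosen in EGTA can therefore fail when calcium is added. All your chambers stay in EGTA, so you have already chosen ATP under the relevant condition and can proceed.

Keep ATP, ADP and temperature constant, vary the order of viscosities between males, and use each iced preparation within an hour. Film head-attached cells with free tails, and report the fraction beating alongside wavelength and amplitude.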